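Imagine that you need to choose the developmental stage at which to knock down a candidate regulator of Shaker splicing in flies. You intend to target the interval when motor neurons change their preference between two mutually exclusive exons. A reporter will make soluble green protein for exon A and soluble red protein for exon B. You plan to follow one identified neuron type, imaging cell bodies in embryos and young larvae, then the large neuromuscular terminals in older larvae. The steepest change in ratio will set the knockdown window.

Question 1. Could this plan point to a window even if splicing never changes?

It could. The imaging site changes partway through the series, so age and compartment are confounded. In larval motor neurons, reporters for mutually exclusive exons of another channel gene, cacophony, favor the dominant exon more heavily in terminals than in cell bodies, even though the fluorophores are free to diffuse. Whether Shaker's reporter shares that behavior needs checking. If it does, the curve could jump just where you move to terminals, and you would time the knockdown to a change in your own procedure.

Question 2. How should the series be collected?

Choose a compartment that is measurable at every age before taking any data. Here that is the cell body. Image the same identified neuron type with matched, unsaturated settings, divide the B signal by the A signal, and label each value with its stage and compartment. If you also want terminal data, image both sites in a few animals at each stage you propose to pool. Combine them only if they agree within the precision needed to locate the change. Otherwise, plot two separate curves.

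Question 3. What would a second construct add, and which curve should set the window?

A color-swapped reporter, imaged at the same settings, tests whether the trend depends on the colors. A trend in exon use should keep its direction when both constructs are expressed as B divided by A. Call these ratios R1 and R2 at a given stage. As long as the constructs splice alike, √(R1 × R2) is the molar ratio of their products in that compartment. The calculation corrects for color but cannot repair a change of imaging site, and absolute native Shaker proportions require an independent assay. Use the calibrated cell body curve, and schedule the knockdown to take effect ahead of its steepest change.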